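A hasty reader would call a yeast mutant inactive because its reporter of autophagy, or self-digestion, matches wild type in rich medium. Yet autophagy may be running, with growth probably diluting the reporter enzyme. Stopping division lets the signal build.

Similarly, an internalised cytokine receptor, IL-10RB, hardly seems to reach compartments marked by the autophagy protein LC3, probably because it passes through quickly. Slowing traffic with bafilomycin exposes the delivery. Both readouts depend on loss as well as supply.

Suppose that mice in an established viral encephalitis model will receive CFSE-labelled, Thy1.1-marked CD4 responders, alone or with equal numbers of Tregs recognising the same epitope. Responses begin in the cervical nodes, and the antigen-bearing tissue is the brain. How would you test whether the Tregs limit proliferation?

Start by asking whether the thing counted can disappear from where it arises. If so, slower loss will resemble greater production.

| Case | Observed pool | Route of loss |
|---|---|---|
| Yeast | Active enzyme | Probably growth |
| Receptor | Overlap with LC3 | Probably onward traffic |
| Mouse | Node responders | Emigration |

Unlike growth in matched yeast strains, emigration can differ between groups, so the comparison can reverse and make Tregs look stimulatory.

Antigen-specific Tregs appear to keep divided responders in the node while restraining division. Even day 3 can therefore show more cells and greater dye dilution under suppression. Harvest three to five mice per group on each of days 3, 4 and 5. Obtain absolute counts, excluding Tregs, and dye profiles from node, spleen and brain. A node surplus with deficits elsewhere suggests retention. Reduced dilution and lower counts across sites, with Annexin V staining unchanged, support reduced proliferation.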